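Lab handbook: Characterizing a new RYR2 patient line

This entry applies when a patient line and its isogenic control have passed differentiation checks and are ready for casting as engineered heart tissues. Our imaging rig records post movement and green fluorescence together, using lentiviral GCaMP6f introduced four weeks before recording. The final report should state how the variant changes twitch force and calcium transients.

Four weeks of GCaMP6f means four weeks of calcium buffering, which may help diseased tissue while weakening controls.

1. Cast untransduced, empty-vector and sensor tissues from both lines, because equal expression can have unequal effects.
2. Report the force deficit from untransduced tissues, because the sensor could conceal much of it.
3. Compare mutant-to-control force ratios between sensor and empty-vector tissues, because evidence from one phospholamban background cannot predict RYR2 behavior. A higher sensor ratio signals masking.
4. Label transients as potentially rescued, because they come from tissues carrying the buffer.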